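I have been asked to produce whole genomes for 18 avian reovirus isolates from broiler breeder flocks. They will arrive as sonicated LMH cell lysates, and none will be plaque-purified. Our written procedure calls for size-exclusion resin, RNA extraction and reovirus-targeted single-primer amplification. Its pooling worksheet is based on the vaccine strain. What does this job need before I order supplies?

I can't trust that worksheet, because the vaccine strain may yield far more than these isolates. Chicken nucleic acid gets through the resin, and I could end up with only a few percent viral reads.

So I need host rRNA depletion between extraction and reverse transcription. I'll order DNA probes for chicken ribosomal and mitochondrial RNA, hybridization buffer, RNase H, DNase I and beads. I'll anneal the probes by heating to 95 °C and cooling slowly to 22 °C, run the RNase H and DNase digestions in turn for 30 minutes each at 37 °C, and clean up at 2.2X. Some of the improvement may come from those final steps, so they stay. About USD 2 per sample and two hours usually buys a majority of viral reads.

Without plaque purification, some isolates could still disappoint. I'll check host-filtered de novo assemblies for ten segments totaling about 23.5 kb. My decision is to deplete all 18 and rewrite the worksheet from a pilot of them, starting at 200× mean depth.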